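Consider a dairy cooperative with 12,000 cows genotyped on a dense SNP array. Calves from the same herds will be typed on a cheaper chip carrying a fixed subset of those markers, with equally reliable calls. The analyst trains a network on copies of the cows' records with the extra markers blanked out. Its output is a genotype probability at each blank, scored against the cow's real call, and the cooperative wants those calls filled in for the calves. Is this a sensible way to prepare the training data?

You may remember that blanking markers can be a weak way to train on genotypes. That trouble arises in contrastive learning, where a network is rewarded for matching two views of one individual and we hope it learns ancestry along the way. The exact calls left visible may let it recognize the individual instead. There, unflagged one-allele changes should be the main augmentation.

But look at what is being scored here. The network must predict the hidden genotypes themselves. It has no pair of views to match, and the blanks reproduce the very task it will face with the calves. This is ordinary imputation, and masking is the right preparation. Heavy flipping would scramble the local haplotype information on which the predictions depend.

So the analyst should carry on. Set aside some densely typed cows, hide the markers absent from the cheap chip, and train on the remaining animals with cross-entropy at the hidden sites. Then compare imputed and true dosages in the reserved cows, reporting agreement by allele frequency, since rare variants are usually harder.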